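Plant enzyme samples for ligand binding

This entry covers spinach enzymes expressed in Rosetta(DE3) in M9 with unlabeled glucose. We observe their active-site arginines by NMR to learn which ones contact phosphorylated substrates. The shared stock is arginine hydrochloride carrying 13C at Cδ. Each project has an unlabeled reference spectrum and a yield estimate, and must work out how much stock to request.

1. **Plan on 80–120 mg/L of free arginine.** Yield calculations suggest about half this, because they trust feedback inhibition too far. Uptake into protein follows an S-shaped curve, remaining poor through about 40 mg/L and passing 85% in the recommended range.
2. **Test your strain first.** Laboratories report mixed outcomes, and BL21(DE3) doses may not transfer. Run small cultures across 40–160 mg/L.
3. **Weigh 1.2 times the free mass.** This allows for the hydrochloride.
4. **Feed at OD600 0.6 and induce after 30 minutes.** The delay allows uptake. Harvest after three hours at 37 °C.
5. **Measure enrichment as 0.011 × R/s.** In 1H–13C HSQC spectra, R is the labeled-to-reference Cδ–Hδ height ratio. The mean methyl ratio, s, cancels concentration and scan count. Average over peaks clearly above the noise for an approximate value.
6. **Fit a sigmoid and adopt the lowest plateau dose.** Lower doses make labeling sensitive to small changes.
7. **Cut the volume when stock is short.** Diluting the label costs disproportionately more signal.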